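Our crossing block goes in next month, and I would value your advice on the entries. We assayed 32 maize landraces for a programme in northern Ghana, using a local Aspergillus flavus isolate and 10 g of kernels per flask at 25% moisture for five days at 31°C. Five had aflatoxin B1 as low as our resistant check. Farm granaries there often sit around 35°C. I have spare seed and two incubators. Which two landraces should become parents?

Use the coming month to find out which of the five stay resistant at granary temperature. Warming to 35°C can wipe out a landrace's entire advantage while barely restraining the fungus, and your present figures cannot show that. Nobody yet knows how common this is.

1. Set one incubator to 31°C and the other to 35°C. With your existing recipe, load both with the five landraces, both checks and killed kernels, all in triplicate. Repeat with the incubator settings swapped.
2. Quantify toxin and spores, since one is a poor guide to the other.
3. Require the checks to separate at 31°C only. Extra toxin in warm living kernels, with no increase in killed ones, suggests that resistance has given way. Scant toxin in killed kernels suggests fungal suppression.
4. Analyse logged values by landrace, temperature and their interaction. Plant the two whose worst mean is lowest, or look beyond these five if all succumb.

Afterward, check both parents with shallow cuts over the embryo and evaluate them in the field.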